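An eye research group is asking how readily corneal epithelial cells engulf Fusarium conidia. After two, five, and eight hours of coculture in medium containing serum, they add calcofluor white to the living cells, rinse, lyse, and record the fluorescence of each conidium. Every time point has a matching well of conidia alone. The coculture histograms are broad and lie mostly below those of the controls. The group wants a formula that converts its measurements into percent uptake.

A conidium can read dim because a cell shields it from dye or because it is outside and stains poorly. If p is the internal fraction and e is the chance that an external conidium reads dim, then:

dim fraction = p + (1 − p)e

Solving gives p = (dim fraction − e) / (1 − e).

Everything depends on e, and wells of conidia alone measure it under the wrong conditions. Aspergillus conidia can stain weakly while outside airway epithelial cells, probably because germination stalls, although that explanation is unproven. Matching incubation times does not reproduce the cells' influence. If e is near zero in the control but near one in coculture, the formula reports almost complete uptake even when p is zero. Whether Fusarium behaves this way needs checking, but these broad histograms cannot separate the two unknowns.

We therefore need an observation independent of e, and position provides one.

1. Every conidium must be visible, so label them all before adding them. Calcofluor will serve for this. Hold serum constant, since it affects staining.
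2. The boundary must be visible too, so fix at each time point and apply fluorescent wheat germ agglutinin at 5 µg/mL for 30 minutes.
3. A conidium on top of a cell can look internal in one plane, so collect confocal z-stacks spanning the whole cell.
4. In orthogonal views, count fully enclosed conidia as I and surface-bound conidia as S.
5. Score 100–200 per well, in three wells from each of three independent experiments.
6. Calculate 100 × I / (I + S). Washing removes loose conidia, so this describes only those associated with cells.
7. Include macrophages to show that uptake is detectable. With Aspergillus, expect about 70% or more in an hour.

Return to cytometry only if it gives separate populations, visibly external conidia in coculture stain brightly, and its estimates match parallel stacks, including at an early time with negligible uptake.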